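# Oil halos and colony extracts can put different staphylococci first for surfactant activity

When comparing surfactant activity among staphylococci, it is natural to mist plates with mineral oil and pick the widest halo. Yet a strain with a smaller halo can have the most active colony extract. On 1.5% tryptic soy agar at 37°C, Staphylococcus epidermidis L0021-06 forms a larger halo than Staphylococcus aureus L0021-02, but the S. aureus extract is more active in a drop-spreading assay.

One possible, unproven explanation is that this S. aureus strain makes less soluble phenol-soluble modulins that stay near the colony, although sample handling could also produce the reversal. Which ranking better reflects surfactant production isn't established.

The reversal occurs with halos read at 24 hours and extracts taken from water-rinsed, 18-hour colonies. Whether it persists with unrinsed colonies matched for age and biomass, or extends to other isolates and media, isn't established, so don't assume the assays agree there.

Pair the halo with a drop assay when comparing different isolates. Doing so reveals extract activity that halo size can miss and can change which strain comes first.

1. Spot 5 µL of each overnight tryptic soy broth culture on parallel plates of 1.5% tryptic soy agar and grow at 37°C.
2. For halos, airbrush one set at 24 hours with a fine mist of mineral oil, photograph immediately, and measure the halos.
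3. For extracts, rinse unsprayed 18-hour colonies with water, suspend each strain in 500 µL of sterile water and vortex for 10 seconds. To control for handling, also prepare suspensions from unrinsed 24-hour colonies, matched by optical density.
4. Place 20 µL on Parafilm M and measure the drop diameter after one minute, alongside water and 1% SDS controls. Wider drops indicate greater activity.
5. Rank the strains separately by each assay, using three independent cultures. If the order reverses beyond replicate error, keep both rankings without taking the reversal as proof of a solubility difference.

Halos alone remain reasonable for comparing S. aureus JE2 with its agr and sarA mutants. In that background, the halo depends on agr quorum sensing and follows expected modulin output: the wild type has a larger halo than the sarA mutant, and agrA, agrB and agrC mutants have none.

Across different isolates, run the drop assay before calling any strain the most active, and say which assay puts it first.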